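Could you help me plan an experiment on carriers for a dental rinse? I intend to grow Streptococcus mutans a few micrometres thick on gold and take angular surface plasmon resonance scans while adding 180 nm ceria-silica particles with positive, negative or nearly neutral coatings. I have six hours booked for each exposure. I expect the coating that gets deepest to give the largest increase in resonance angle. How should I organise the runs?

Book 24–48 hours, and make reflectivity at the dip minimum your early measurement. In day-old Staphylococcus aureus biofilms given similar particles with polyethyleneimine-based coatings, the angle falls for about eight hours whatever the charge. Only cationic particles raise the minimum reflectivity meanwhile, and only they later lift the angle above baseline. Six hours of angles could therefore hide your differences, though you need to check the pattern in your species.

1. Record full scans during growth, and inject at the plateau, leaving one channel particle-free.
2. Fit each dip for its angle and minimum reflectivity, without normalising its depth.
3. Subtract each signal's value at injection, then subtract the control's change, since growth moves both.
4. Run a parallel set with particles of calibrated brightness, and image it hydrated by confocal microscopy at 3–4 hours.

The imaging matters because a rise likely comes from particles scattering or absorbing light at the base, but could reflect biofilm restructuring. Shortlist coatings that give a sustained rise, look for a late angle increase, and rank penetration only once reflectivity tracks the amount imaged at the base.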